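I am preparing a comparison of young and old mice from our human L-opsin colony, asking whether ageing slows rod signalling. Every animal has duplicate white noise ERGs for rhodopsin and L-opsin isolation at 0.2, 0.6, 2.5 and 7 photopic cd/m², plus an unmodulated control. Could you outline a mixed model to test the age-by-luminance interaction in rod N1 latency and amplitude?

The model depends on N1 meaning the same thing in every row, so start with waveform identity. In such mice, backgrounds of about 2.5 to 10 cd/m² can turn the rhodopsin impulse response into a near full-sized negative of the cone response. Its trough lies near 40 ms, whereas rod N1 lies near 32 ms. If one age group switches earlier, you could report slowing that is really a change of waveform.

1. With age concealed, label each trace as rod-like, inverted or uncertain before marking peaks. Judge it against the unmodulated control, then use signed correlation with that animal's dimmest rod response and its negated L-opsin response at the same background.
2. Check agreement between duplicates, especially at 2.5 cd/m², where it may be very poor.
3. Fit each measure as `outcome ~ age * luminance + (1 | mouse)`, using backgrounds that are rod-like in both groups.
4. Describe inverted traces separately by age, without flipping them or scoring them as zero.

Evidence across labs is inconsistent, so confirm the pattern in your colony before excluding a background.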